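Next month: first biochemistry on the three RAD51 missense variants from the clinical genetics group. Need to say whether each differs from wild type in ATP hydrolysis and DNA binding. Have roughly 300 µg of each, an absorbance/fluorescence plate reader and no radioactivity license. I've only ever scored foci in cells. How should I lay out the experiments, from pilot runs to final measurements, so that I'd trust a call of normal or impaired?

I'd use malachite green for ATPase and fluorescence polarization for binding. Each 300 µg is about 8 nmol, which is enough if you learn on wild type, ideally purified alongside the variants.

- First, freeze single-use aliquots and compare concentration and purity on one gel. Avoid phosphate buffers.
- Pilot the ATPase in 50 µL with 2 µM RAD51, 25 mM HEPES pH 7.5, 50 mM KCl, 2 mM MgCl2, 1 mM DTT and 1 mM ATP, with and without M13 ssDNA at 6 µM nucleotides. Quench four samples into EDTA over an hour at 37 °C, including phosphate standards and no-protein blanks. Expect roughly 0.2 ATP per RAD51 per minute with DNA.
- Titrate each protein with 0, 1, 2, 3, 4, 6, 10 and 30 nucleotides per RAD51. Wild type should peak near three and then decline, so excess DNA can make a slow variant look normal. Compare rates where wild type peaks in your buffer. A variant needing more DNA to peak may have impaired binding or assembly.
- Pilot binding in the same buffer with ATP, using 10 nM fluorescein-labeled ssDNA of about 50 bases and twelve protein concentrations from 0 to 3 µM, in 20 µL black wells. Without polarization optics, use a gel shift.
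- Once wild type repeats within about 20%, measure binding and ATPase (without DNA and at the peak) in duplicate on three days, budgeting 150 µg per variant overall. Include wild type on every plate and, if available, hydrolysis-defective K133R.

Report rates and half-saturation concentrations relative to wild type, with confidence intervals across days. Set your normal range beforehand from wild-type variability, and treat intervals straddling its boundary as inconclusive. Confirm defects with a second prep, and tell the clinicians that normal results here don't establish that a variant is benign.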